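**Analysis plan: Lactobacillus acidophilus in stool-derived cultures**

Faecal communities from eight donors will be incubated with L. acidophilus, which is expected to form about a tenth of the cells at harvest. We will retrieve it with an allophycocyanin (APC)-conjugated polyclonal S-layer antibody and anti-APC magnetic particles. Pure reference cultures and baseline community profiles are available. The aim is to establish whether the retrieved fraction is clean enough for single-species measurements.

**Rationale.** Direct capture may retain other species adhering to L. acidophilus. Neither antibody specificity nor column washing prevents this, so a digestion will precede separation.

**Processing.** After antibody and particle binding, each sample will be washed, drained thoroughly of trypsin-inhibiting serum, and divided. One half will spend 15 minutes at 37 °C in about 500 µL of 0.25% trypsin-EDTA. The other will receive buffer. Each will be loaded onto a conditioned magnetic column, washed three times and eluted off the magnet.

**Measurements.** Eluates and flow-throughs will undergo cytometry, with gates set on pure cultures because polyclonal antibodies can dimly stain other species. Purity will be APC-positive events divided by all cell events in the eluate. Recovery will be positive events eluted divided by positive events loaded. Microscopy will verify surface labelling. Because mixed aggregates register as single positives, eluates will also be plated and sequenced.

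**Decision.** We will adopt digestion if non-fluorescent events decline and recovery holds, and shorten it if recovery declines. Fluorescence and capture should persist, although supporting evidence is limited and does not cover rare targets.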